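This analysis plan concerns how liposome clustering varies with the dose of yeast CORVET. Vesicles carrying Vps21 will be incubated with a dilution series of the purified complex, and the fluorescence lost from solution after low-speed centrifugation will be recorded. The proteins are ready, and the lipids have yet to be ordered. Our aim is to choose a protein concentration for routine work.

All doses will be tested on the full dilinoleoyl vacuole-mimic mixture, with PI3P raised to 10 mol% and PC lowered to 37.6 mol%. At the conventional 1–2 mol% PI3P, CORVET tethers poorly, so the curve would understate its activity. No ingredient will be dropped, since dilinoleoyl PC/PE alone is an inadequate background even at high PI3P. Support for this level is limited, and it may vary with protein dose. We will therefore check our chosen dose against a PI3P series extending to at least 10 mol%.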